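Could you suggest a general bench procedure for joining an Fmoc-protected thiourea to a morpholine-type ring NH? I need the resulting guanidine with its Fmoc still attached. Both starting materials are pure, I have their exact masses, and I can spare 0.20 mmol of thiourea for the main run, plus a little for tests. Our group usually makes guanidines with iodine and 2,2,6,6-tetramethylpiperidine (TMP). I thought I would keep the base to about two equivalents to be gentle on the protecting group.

What matters most is which base you use. TMP has an NH of its own, and its four methyl groups do not stop it from attacking the carbodiimide intermediate when the intended partner is also a secondary amine. Expect TMP-derived guanidines to be your chief impurities. Dropping to two equivalents does not remove their source.

Choose N-ethylmorpholine (NEM), and be generous with it. This mild tertiary amine cannot end up as a stable guanidine, and a large excess gives more product at no cost to Fmoc. DABCO also promotes the coupling, but it makes a dark brown precipitate with iodine.

1. Take up 0.22 mmol of your amine in 4–8 mL of dry dichloromethane.
2. Stir in 61 mg of iodine (0.24 mmol).
3. Follow with 253–506 µL of NEM (2–4 mmol).
4. Only then introduce the 0.20 mmol of thiourea.
5. Keep the mixture at room temperature and analyze aliquots after 15, 30 and 60 minutes, going longer if thiourea remains.
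6. Strip off the solvent and extract the residue with ethyl acetate. Wash with aqueous thiosulfate, then concentrate and purify.

Judge success by the masses formed, since side reactions consume thiourea too. With T and A as the neutral masses of thiourea and amine, your guanidine is T + A − 33.99 Da. Water gives the urea at T − 15.98 Da, and any species that has lost Fmoc is 222.07 Da lighter. In a batch made with TMP, look for its adduct at T + 107.16 Da.

Treat the quantities, timings and wash as suggestions. Spend your test material first on roughly 5, 10 and 20 equivalents of NEM, and use the loading where the yield plateaus. Experience is limited to thymine and adenine morpholinos, so these tests also show whether your amine is suitable.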